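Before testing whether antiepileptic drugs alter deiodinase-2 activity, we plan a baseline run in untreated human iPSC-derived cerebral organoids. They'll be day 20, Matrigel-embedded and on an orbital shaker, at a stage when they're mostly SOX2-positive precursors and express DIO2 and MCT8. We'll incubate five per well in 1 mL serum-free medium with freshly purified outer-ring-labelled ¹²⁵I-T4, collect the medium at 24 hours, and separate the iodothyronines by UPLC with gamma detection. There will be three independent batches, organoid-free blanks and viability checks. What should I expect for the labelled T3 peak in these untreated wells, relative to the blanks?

The T3 you collect has to be made inside the cells, survive there and return to the medium, so DIO2 expression only covers part of the forecast. Entry seems unlikely to be the obstacle. MCT8 is present, and 24 hours of shaking should let T4 cross the Matrigel, although albumin in a serum-free supplement could slow uptake.

The label position costs you some signal. Deiodinase-2 removes either of two equivalent outer-ring iodines, so singly labelled T4 gives radioactive T3 half the time and radioactive iodide otherwise. That reduces the peak without abolishing it, and fresh purification should keep the competing background low. Some T3 will also remain in tissue and gel, but their volume is small beside a millilitre, and MCT8 supports export too.

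The more serious issue is deiodinase-3. Early neural tissue generally uses this enzyme to limit its exposure to thyroid hormone, and day-20 organoids resemble that stage. It converts T4 to reverse T3, diverting your substrate, and converts newly made T3 to 3,3'-T2, removing your product. Both retain the outer-ring label. Over a full day, even exported T3 can re-enter cells and be degraded. You haven't given DIO3 levels, and a precursor-rich population may have less than mature neurons, so this remains a risk. However, neither viability checks nor organoid-free blanks would reveal it, and a drug that changed deiodinase-3 could appear to change deiodinase-2.

My expectation is a T3 peak only slightly above the blanks, possibly indistinguishable from them, with more of the converted label appearing as reverse T3, T2 and iodide. I consider that more likely than a large, clean T3 peak, though only moderately so. A flat result would not show that deiodinase-2 is inactive.

Go ahead with the baseline, making sure the gradient resolves and quantifies those three additional products against standards. Their sizes will tell you whether T3 in the medium can serve as the readout for your drug experiment.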